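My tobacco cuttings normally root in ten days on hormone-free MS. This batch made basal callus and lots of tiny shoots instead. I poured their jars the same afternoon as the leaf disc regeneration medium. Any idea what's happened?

Your cuttings almost certainly got cytokinin from the regeneration medium, since basal callus with many tiny shoots is tobacco's classic response to BAP. Swapped jars or labels are likeliest, followed by carryover in a shared beaker or dispenser.

Check that afternoon's leaf discs. If they are idle or just rooting, the media were swapped. If they are regenerating normally, suspect mislabelled extra jars, carryover or BAP added to both.

Make fresh hormone-free MS in clean glassware, recut healthy tips well above the callus, and discard the remaining suspect jars. Rooting may take two to three weeks while the cytokinin wears off. If they stall, recut and transfer again, adding 0.1 mg/L IBA.

In future, label the jars beforehand and pour the hormone-free medium first.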